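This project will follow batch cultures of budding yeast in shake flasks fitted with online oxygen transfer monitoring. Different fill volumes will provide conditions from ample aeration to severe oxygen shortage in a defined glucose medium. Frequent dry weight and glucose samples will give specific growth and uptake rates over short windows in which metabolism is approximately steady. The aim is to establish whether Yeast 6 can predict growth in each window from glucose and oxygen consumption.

Each window will be analyzed by flux balance analysis with both uptakes fixed at their measured values. In the primary analysis, reaction r_1117 will have bounds of (0, 0) throughout, while the genuine aspartate-glutamate exchanger stays open. Left active, this unsupported mitochondrial aspartate transporter allows a loop that exaggerates growth at high glucose-to-oxygen ratios. The fault lies in the network, so it applies to flasks as much as to chemostats.

We will maximize growth in both the edited and original models and plot their errors against the uptake ratio. We expect the largest improvement in the fullest flasks.

Should overprediction persist at high ratios, we will hold the worst window at optimal growth and minimize summed absolute flux. Internal fluxes far exceeding substrate uptake and unusually large exchanges will guide the search for further loops. Loop reactions unsupported by their proteins' documented functions will be disabled singly, with all windows recomputed each time.

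ATP maintenance will be fitted last, because it cannot correct network errors. We will report slope, residuals and correlation.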